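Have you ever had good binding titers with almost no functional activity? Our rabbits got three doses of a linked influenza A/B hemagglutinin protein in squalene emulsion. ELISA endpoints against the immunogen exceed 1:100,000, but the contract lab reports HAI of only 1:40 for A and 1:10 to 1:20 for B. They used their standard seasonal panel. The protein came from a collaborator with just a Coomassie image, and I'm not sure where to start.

That pattern is common, and my best bet is that much of the antibody recognizes misfolded HA or parts that don't matter for HAI. Coomassie says nothing about folding. Check the strains first, though, because that only takes an email.

1. Compare the collaborator's strains with the panel, including A subtype, B lineage and egg or cell origin. A mismatch could explain everything, so request matched viruses and reference antisera.
2. Ask whether the B antigen was ether-split, since whole B virus often reads low. Recent H3N2 usually needs guinea pig cells with oseltamivir.
3. Repeat the ELISA on each well-folded HA separately, using different tags and trimerization domains from the immunogen. Include prebleeds and an unrelated protein carrying your tags. A large drop points to antibodies against scaffold, contaminants or unfolded HA.
4. Run the immunogen on size exclusion and test it with conformation-dependent head antibodies for both HAs. Aggregation or poor binding means repurifying the trimer or redesigning.
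5. If the protein looks good and matched HAI stays low, request microneutralization, which can detect stem antibodies that HAI misses.

Ask for the construct map too. If it's foldon-linked with B second, put B first in any redesign, since an upstream domain can lower B HAI in mRNA-encoded fusions. That may not hold for purified protein, and wouldn't explain the weak A titer.

I wouldn't give a fourth dose yet, as it would probably boost the same antibodies. If the fusion proves faulty, fall back on a mixture of separate HA trimers in the same adjuvant.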